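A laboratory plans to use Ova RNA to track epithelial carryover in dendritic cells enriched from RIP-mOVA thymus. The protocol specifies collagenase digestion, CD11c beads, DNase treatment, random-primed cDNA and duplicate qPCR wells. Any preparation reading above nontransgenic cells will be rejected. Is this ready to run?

The plan converts an entire signal into the amount of one contaminant. If other sources contribute, and the blank lacks them, that amount comes out too high. Surface sulfur likewise exaggerates thiol attached to a thin coating when some is bound to the gold beneath.

Here, transgene RNA inside dendritic cells would be scored as epithelium, and clean preparations discarded. Although RIP-OVAhi confines Ova signal to mature medullary epithelial cells, RIP-mOVA gives it in multiple antigen-presenting subsets, possibly because standard cDNA includes antisense transcripts.

The protocol therefore needs revising. Measure carryover with an epithelial marker, relative to sorted mature medullary epithelium. Before treating Ova as restricted, survey this line's sorted populations by strand, priming with the reverse primer for sense and the forward primer for antisense, alongside a no-primer control.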